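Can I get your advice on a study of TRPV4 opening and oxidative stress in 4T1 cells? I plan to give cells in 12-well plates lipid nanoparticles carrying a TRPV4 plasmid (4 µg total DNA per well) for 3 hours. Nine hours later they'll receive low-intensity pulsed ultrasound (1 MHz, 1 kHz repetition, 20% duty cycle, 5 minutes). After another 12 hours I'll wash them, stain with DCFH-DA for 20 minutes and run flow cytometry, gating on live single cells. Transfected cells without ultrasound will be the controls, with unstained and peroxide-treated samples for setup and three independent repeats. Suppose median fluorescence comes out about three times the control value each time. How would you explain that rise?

The two groups differ only in sonication, so the first question is whether ultrasound could produce the signal without the introduced channel. Cavitation can generate radicals, but pulsed, low-intensity exposure at 1 MHz without added microbubbles usually produces little of it. Radicals vanish almost immediately, and a small amount of peroxide would be cleared long before the dye is added 12 hours later. Ultrasound alone would have to leave an injury that triples the median signal in surviving cells half a day afterwards. That is possible at high output, but less likely at a gentle setting.

The plate is not acoustically inert. Polystyrene absorbs sound, and reflection from the liquid surface creates standing waves, so local pressure and temperature can exceed nominal values. At a 20% duty cycle for five minutes, warming is probably a few degrees at most, although this depends on the unstated intensity. That is unlikely to cause lasting oxidative stress by itself, but it could help open TRPV4, which responds to warmth. It therefore bears more on how the channel opens than on whether it is involved.

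The lipid and DNA can also stress cells, while washing, detachment and light can alter dye retention or oxidation. Both groups share these steps, and live gating excludes grossly leaky cells. The dye is absent during sonication, so transient pores cannot increase its loading. These effects are unlikely to supply a threefold difference.

The likeliest explanation is that ultrasound activates the expressed TRPV4, and the resulting calcium load drives sustained, largely mitochondrial oxidant production that oxidizes DCFH. The ratio does not mean literally three times as much of any one oxidant. The present comparison establishes an ultrasound effect in transfected cells. Confirming the channel's share requires empty-vector cells with and without ultrasound, or a TRPV4 antagonist during sonication, where the rise should be much smaller.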